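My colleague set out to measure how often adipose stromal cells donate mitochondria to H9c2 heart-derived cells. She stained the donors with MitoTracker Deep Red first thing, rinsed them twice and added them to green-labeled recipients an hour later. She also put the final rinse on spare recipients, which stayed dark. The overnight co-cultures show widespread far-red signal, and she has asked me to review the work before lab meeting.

Most of us would take that clean rinse as permission to start counting. However, it only samples dye outside the donors at that moment. They continued releasing dye overnight, so much of the signal could be the recipients' own mitochondria.

The essential change is to stain one day earlier. After 20 minutes in 100 nM dye at 37°C, the attached donors should get a PBS rinse, five medium washes and then 24 hours in dye-free medium. At harvest, she should discard that medium, rinse, trypsinize and wash the pellet twice before mixing equal cell numbers.

She should replace the rinse test with donors held over recipients in a 0.4 µm insert for the entire assay. Those recipients should look like ones under unstained donors. Support for 24 hours is narrow, so this control belongs in every repeat.

Dye movement through contacts remains possible. I would be persuaded by separate, moving mitochondria within recipients, backed by a repeat with a mitochondrially targeted fluorescent protein.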